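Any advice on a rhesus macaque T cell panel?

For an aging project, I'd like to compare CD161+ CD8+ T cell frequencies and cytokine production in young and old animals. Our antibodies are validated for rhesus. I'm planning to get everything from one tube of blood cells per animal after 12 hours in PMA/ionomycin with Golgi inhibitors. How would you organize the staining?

You're reading CD161 after stimulation, which lowers its surface-positive fraction in human CD8+ cells. Check whether macaques do likewise. Split one animal's stimulated and resting cells, staining CD161 either before fixation or after permeabilization. The latter picks up more positives, though only thin human evidence supports it. If surface frequency is unchanged by stimulation, stay with it. If it declines, switch only if the later stain regains signal and shrinks that decline without staining normally negative cells, and report surface plus intracellular CD161. Otherwise, compare ages using CD161 measured before stimulation.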